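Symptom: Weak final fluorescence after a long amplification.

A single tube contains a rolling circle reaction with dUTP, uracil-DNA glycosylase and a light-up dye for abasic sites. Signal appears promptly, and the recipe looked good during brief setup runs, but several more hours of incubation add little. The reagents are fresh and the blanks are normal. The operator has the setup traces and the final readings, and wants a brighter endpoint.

Fluorescence curves for different dUTP fractions can cross. Uracil-rich reactions are ahead for something like the first 100 minutes, whereas those below about 2% finish brighter after extended incubation. A recipe chosen in a brief run can therefore contain tens of times too much dUTP for a long one.

The cause is unsettled. Closely spaced dyes quench one another and weaken the duplex, and dye exhaustion or impaired synthesis may contribute. Find the optimum by measurement, as follows.

1. Decide when the assay will be read. This choice matters most. For several hours or overnight, take 1% as the provisional value of f = dUTP/(dUTP + dTTP).
2. Prepare reactions at f = 0, 0.5, 1, 2, 10 and 100%, without changing the sum of dUTP and dTTP. Workable conditions are 1 mM for that sum, 1 mM of each other nucleotide, 50 µM dye and 20 U/mL glycosylase at 37 °C.
3. Check the dye supply. Possible sites roughly equal f times the dUTP plus dTTP consumed. If the whole 1 mM is used, sites exceed 50 µM dye above f = 5%. Treat this as a stoichiometric guide only.
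4. Follow every reaction to the intended reading time. Extra early replicates are no substitute.
5. Subtract the 0% control and compare the final values. Look at whether the low fractions are still climbing after the high ones have leveled off.
6. Extend the series downward if the smallest nonzero fraction is best, then repeat the best condition and those on either side.

Keep high fractions for readings within an hour, and for reactions with limited synthesis, such as short-template primer extension or brief nick translation. The 1% and 100-minute figures are not established across systems, so titrate again whenever the template, enzyme, dye or nucleotide concentration changes.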